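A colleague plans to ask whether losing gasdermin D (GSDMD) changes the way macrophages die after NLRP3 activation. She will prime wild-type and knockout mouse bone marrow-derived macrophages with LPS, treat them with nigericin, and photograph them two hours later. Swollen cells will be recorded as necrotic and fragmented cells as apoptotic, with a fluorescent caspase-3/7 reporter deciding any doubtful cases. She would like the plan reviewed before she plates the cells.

The most important change is to score shape with ATP as the trigger. Nigericin can leave GSDMD-deficient macrophages swollen at two hours despite strong cleavage of caspase-3 and caspase-8. Wild-type cells swell too, so her photographs could suggest a shared route of death. With ATP, the knockouts cleave the same caspases but shrink and form apoptotic bodies. Her tiebreaker also fails, since pyroptotic cells turn reporter-positive as well.

Findings on the trigger difference are mixed across laboratories, so her first run should include both stimuli:

1. Prime both genotypes with 100 ng/mL LPS for three hours.
2. Two hours before stimulation, add the reporter and 0.1 µg/mL propidium iodide (PI).
3. Give separate wells 5 mM ATP, 20 µM nigericin, or nothing beyond LPS. Include ATP wells containing an NLRP3 inhibitor, because ATP can cause shrinkage and blebbing without NLRP3.
4. Record shape and both dyes from stimulation onward for several hours. Apoptotic cells eventually swell and lyse, so a late picture alone can mislead.
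5. Compare the reporter and PI curves. Expect them to rise together in wild-type populations. In knockouts, expect the reporter to lead by about an hour with ATP and only slightly with nigericin. This is supporting evidence, and a short lead does not exclude apoptosis, since the reporter may be slow to enter intact cells.

That run determines how she proceeds. If neither trigger activates the reporter, she should troubleshoot priming and detection. If nigericin-treated knockouts shrink and light up well before PI enters, she can keep nigericin. If reporter-positive knockouts swell with nigericin but shrink with ATP, and the inhibitor prevents lasting fragmentation, she should use ATP and draw conclusions about ATP-induced death only. With any other pattern, she should drop shape as her way of classifying death.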